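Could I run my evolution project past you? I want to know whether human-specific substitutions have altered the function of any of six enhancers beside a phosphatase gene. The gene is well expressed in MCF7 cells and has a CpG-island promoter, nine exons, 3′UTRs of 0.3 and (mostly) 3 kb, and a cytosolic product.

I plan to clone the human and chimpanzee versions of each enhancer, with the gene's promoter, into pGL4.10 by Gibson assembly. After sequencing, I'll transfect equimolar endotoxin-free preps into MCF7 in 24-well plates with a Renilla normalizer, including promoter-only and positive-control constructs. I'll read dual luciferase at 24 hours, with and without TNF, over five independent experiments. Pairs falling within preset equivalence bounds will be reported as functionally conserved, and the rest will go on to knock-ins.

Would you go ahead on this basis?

My first question is what could make two different enhancers look alike in this assay. Endotoxin could blur the TNF comparison, but your preps exclude it. TNF may alter Renilla expression, though that should largely cancel between human and chimpanzee constructs under the same treatment. A strong CpG-island promoter could leave little room for enhancement, which your promoter-only and positive controls should reveal. Plasmids also lack native chromatin, an acceptable limitation for an initial screen.

Then I come to the other end of the reporter. pGL4.10 supplies the SV40 late polyadenylation signal, which processes transcripts very efficiently. Your gene instead makes two 3′UTRs, mostly the long one, suggesting a weak proximal site that is usually bypassed. Enhancers can influence cleavage at such sites, plausibly through the processing factors recruited to the promoter or the speed of the polymerase. Substitutions could therefore shift the balance between the 0.3 and 3 kb forms without changing total transcription. That could matter for the phosphatase, since the extra sequence can affect message stability, translation and localization.

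Your vector removes that choice. With nearly every transcript cleaved at the SV40 site, such a pair would give matching luminescence, pass your equivalence bounds and be labelled conserved. None of the controls would flag it, and because only differing pairs reach knock-ins, nothing later would correct it. I am confident that the assay has this blind spot, although I cannot say whether any of your six enhancers has diverged in that way.

I would go ahead with one addition to reduce the risk of falsely declaring conservation. Test each pair in a companion reporter whose SV40 signal is replaced by the gene's full 3′UTR, including both polyadenylation sites and their downstream elements, and measure long versus total transcripts by RT-qPCR on DNase-treated RNA, with and without TNF. Pairs differing in either assay go to knock-ins, and those matching in both count as conserved for these activities in MCF7.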